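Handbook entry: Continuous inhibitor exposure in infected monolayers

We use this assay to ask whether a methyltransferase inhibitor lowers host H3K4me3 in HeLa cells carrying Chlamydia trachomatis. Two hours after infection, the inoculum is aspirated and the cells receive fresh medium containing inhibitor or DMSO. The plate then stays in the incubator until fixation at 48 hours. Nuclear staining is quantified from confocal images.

Fresh medium becomes a concern when it arrives well into infection. A feed at around 24 hours can itself blunt later hypermethylation, leaving an inhibitor less to reduce. Here the only exchange is the inoculum removal that these cultures would receive anyway, and the medium then ages for the full course. Dose in fresh medium as usual.

1. Prepare inhibitor and vehicle media with equal DMSO, so that solvent cannot explain a difference.
2. At two hours, give equal volumes to infected and mock-infected wells. The mock wells show what the inhibitor does to baseline methylation.
3. Fix and stain everything together at 48 hours to keep intensities comparable.
4. Exclude inclusions from the nuclear masks, because bacterial DNA also binds DAPI.
5. Report nuclear intensities and the percentage above twice the matching mock mean, since only some cells respond.
6. Compare inhibitor with DMSO, and check inclusion fluorescence alongside it, because poorer bacterial growth would also lower the mark.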